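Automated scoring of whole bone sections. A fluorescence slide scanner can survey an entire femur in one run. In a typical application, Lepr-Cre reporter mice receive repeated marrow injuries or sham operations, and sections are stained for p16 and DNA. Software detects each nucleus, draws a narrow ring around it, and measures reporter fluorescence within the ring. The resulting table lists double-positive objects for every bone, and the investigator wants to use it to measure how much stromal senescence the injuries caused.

The table needs a cell identity for each object before it can serve that purpose. Repeated injury pushes stromal cells to become adipocytes, which retain the reporter. An adipocyte's nucleus is flattened into a thin rim of cytoplasm, so a ring drawn around it looks much like one drawn around a stromal nucleus. In such marrow, adipocytes can supply most of the double-positive objects. Checking the table against qPCR on sorted cells does not help, because that fraction is mixed and has lost most mature fat cells.

1. Add perilipin and LepR antibodies to the panel, using adjacent sections if channels run out. Do the same for SA-β-gal if it is measured.
2. Define three reporter-positive classes: perilipin-positive adipocytes, LepR-positive stroma without perilipin, and all remaining cells.
3. Revisit positive nuclei with confocal z-stacks to establish whether each belongs to a fat cell or its neighbor. This step matters most. If the software cannot match these assignments, count from the stacks.
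4. For each animal and class, obtain the total cells, N, and positive cells, P, per unit of marrow area.
5. Calculate the share as P divided by the sum of P over all classes. This locates the signal. Calculate the rate as P/N, which gives the frequency of staining within a class.
6. Compare N and rate with shams, keeping the sexes apart because females can accumulate more fat. Extra adipocytes at a steady rate indicate altered composition. A stromal claim requires at least a higher stromal rate.
7. Where possible, verify the assignment in separate p16-creER reporter mice, given tamoxifen two days before harvest and stained for perilipin and LepR.

Report the classes individually. Adipocyte predominance rests on limited evidence from a single injury model, so let these counts establish the proportions in the bones at hand. A senescent stromal minority remains possible.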